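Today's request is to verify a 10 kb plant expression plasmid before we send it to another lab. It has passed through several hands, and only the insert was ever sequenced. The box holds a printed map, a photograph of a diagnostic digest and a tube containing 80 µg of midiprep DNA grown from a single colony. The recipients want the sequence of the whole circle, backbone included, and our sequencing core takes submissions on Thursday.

Is there anything that could leave a blind spot in this sequence? There would be if I had only a trace of plasmid, perhaps mixed with cellular DNA, and had to amplify it first. Outward primers set back to back would substitute their own sequence for roughly 50 bases. In that case I would turn the primers inward across about 130 bp and use PrimeSTAR GXL, which makes a full-circle product despite the competing short one. That long product repeats both primer sites internally.

Here, though, I have 80 µg of purified plasmid, far more than a sequencing library needs. With no reason to amplify it, I have no oligos replacing template bases. PCR would just add work and an opportunity for polymerase errors. I will submit it for routine whole-plasmid sequencing.

First, I will measure the concentration with a fluorescent DNA assay, because leftover RNA can inflate an absorbance reading. I will also run a little on a gel to make sure it has survived storage.

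Next, I will dilute an aliquot to the core's specification and request a PCR-free long-read library, asking for the raw reads as well as the consensus.

When the data arrive, I will check the read lengths for the expected 10 kb molecule and for multimers or smaller species. I will assemble de novo, close the circle and rotate it to start where the map does.

Then I will align the reads to that assembly, making sure that they span the join and that depth has no unexplained steps. I will compare the assembly with the map, the old insert sequence and the digest pattern. Any doubtful base, especially in a homopolymer or at a methylation site, gets a Sanger read directly from the prep.

Finally, I will annotate the sequence and send it with an aliquot from the same tube.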